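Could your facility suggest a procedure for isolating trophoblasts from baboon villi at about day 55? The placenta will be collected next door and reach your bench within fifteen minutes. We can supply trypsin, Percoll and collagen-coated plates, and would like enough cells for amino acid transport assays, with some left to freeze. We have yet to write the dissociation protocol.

Deterioration in transit is most people's first concern, but a fifteen-minute journey makes it a minor one.

The weightier decision is which portions of the digest to save. Any stepwise separation distributes its target according to physical behaviour, and the portion that convention rejects may be the richest. In infected leaves, pathogen proteins associated with host uptake compartments are recovered mainly from a slower pellet that is tempting to discard, probably because the coat used to capture them persists on larger compartments.

For you, the tempting discard is the tissue remaining after three digests. Losing it could leave a thin, mixed culture whose transport rates you would wrongly assign to trophoblasts.

In rhesus villi of similar age, rounds 4–8 provide far more cells than rounds 1–3, at roughly twice the purity, with little stroma after Percoll and plating. Baboon tissue may differ, so we propose an eight-round pilot at 37 °C.

We would begin with two stationary ten-minute digests, in 0.1% and then 0.2% trypsin, followed by six agitated half-hour digests in 0.2%. Each supernatant would receive serum to 10% and go separately through filtration and 30%/65% Percoll. After 24 hours on collagen, we would stain for cytokeratin 7, vimentin and nuclei, counting double-positive cells as impurities. Build your stock from the rounds that reach 90% purity and also yield, attach and thaw well, however late they come.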